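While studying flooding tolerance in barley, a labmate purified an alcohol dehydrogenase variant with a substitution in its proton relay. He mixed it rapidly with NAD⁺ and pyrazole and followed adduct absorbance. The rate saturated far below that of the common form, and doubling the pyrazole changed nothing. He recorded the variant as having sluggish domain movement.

Such plateaus appear whenever a first-order step becomes limiting, whether it precedes or follows pyrazole binding. An impaired relay may slow deprotonation of bound pyrazole, which doubling the concentration cannot fix. He should monitor tryptophan quenching in both barley enzymes with pyrazole, trifluoroethanol and caprate in turn, varying NAD⁺ and each trapping ligand to saturation. Closure that precedes trapping must have identical constants throughout, so slowness with pyrazole alone implicates its chemistry, while agreement supports his reading. He should estimate closure by globally fitting the fastest ligand's traces and report it as model-dependent.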